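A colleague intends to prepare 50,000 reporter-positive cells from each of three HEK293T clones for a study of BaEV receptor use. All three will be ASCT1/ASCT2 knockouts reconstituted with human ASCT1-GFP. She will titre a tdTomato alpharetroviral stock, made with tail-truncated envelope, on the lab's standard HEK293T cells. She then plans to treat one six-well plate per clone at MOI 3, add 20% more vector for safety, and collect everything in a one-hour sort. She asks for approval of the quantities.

A functional titre arises when particles enter a particular cell type and switch on a reporter, so it describes the cells as well as the stock. On standard HEK293T, most BaEV entry goes through ASCT2. Her clones offer only human ASCT1, which is hundreds of times less efficient in this setting. She should anticipate about 0.1% positive cells, and an extra 20% of vector will barely register.

I would first ask whether these cells must be transduced by BaEV. If they only need to carry tdTomato, VSV-G does the job without ASCT2. If the entry route is the point, the plan needs four changes.

First, she should run a small trial of the same stock at MOI 0.1, 1 and 3 on every clone, standard cells and the unreconstituted knockout, with mock and VSV-G controls. At least 100,000 cells per sample should go through the cytometer on day 3.

Second, she should compare titres from unsaturated samples. A clone resembling the standard cells can be dosed from its own titre. One that resists both envelopes needs checking for poor health or a general block. One that resists BaEV alone moves to the next step. Visible fusion cannot replace this comparison, as ASCT1-overexpressing cells fuse well while admitting little vector.

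Third, she should spinoculate at MOI 3 for 2 hours at 23 °C and 1,200×g. The improvement is several-fold and closes little of the gap. Background increases too, so the knockout must be spun alongside and its signal subtracted.

Fourth, she should calculate sort input as 50,000 / (net positive fraction × recovery). Assuming 0.2% and one-half, that is 50 million cells per clone. Alternatively, she could collect a small population, grow it up and verify both tdTomato and receptor expression. Neither route is a demonstrated cure, although both are reasonable to attempt.

I approve the small trial now, and the full preparation only when its fractions fit her vector supply and sorter booking.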